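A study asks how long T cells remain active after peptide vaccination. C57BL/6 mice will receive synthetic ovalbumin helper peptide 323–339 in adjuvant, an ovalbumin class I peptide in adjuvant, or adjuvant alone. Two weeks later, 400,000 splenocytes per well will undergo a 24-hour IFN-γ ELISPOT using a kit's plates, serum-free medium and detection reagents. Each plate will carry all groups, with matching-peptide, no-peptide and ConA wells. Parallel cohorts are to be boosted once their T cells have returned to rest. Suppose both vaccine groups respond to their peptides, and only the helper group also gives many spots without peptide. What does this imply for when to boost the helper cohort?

Your timing rule depends on whether those spots reflect cells that were already active in the mouse or cells stimulated in the well. For scale, 100 spots would be just one cell in 4,000, and 24 hours is ample for resting, primed T cells to meet antigen and secrete IFN-γ.

General adjuvant inflammation or a dirty plate should affect the other groups too, so neither fits. Continued stimulation in the mouse is possible, especially with a depot adjuvant. However, IFN-γ secretion normally subsides within hours of losing antigen contact, and two weeks is usually past the response peak. Many spots would therefore suggest that appreciable antigen is still reaching the spleen, or that the assay supplies it.

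Could your no-peptide wells contain antigen? Serum-free does not mean protein-free, and precoated plates may carry blockers or stabilizers. I don't know whether your kit contains ovalbumin, but just 0.01% would be 100 µg/ml, about 2 µM, enough to stimulate primed helper cells. Splenic antigen-presenting cells can process it and display the 323–339 region on class II within hours. Cross-presentation of soluble ovalbumin on class I is much less efficient, so the class I group could stay quiet, as would the unprimed controls. That would produce exactly your pattern, and neither ConA nor sharing plates would distinguish it from persistent activity. The spots could then last as long as memory does, and you would keep postponing the boost for cells that had already rested.

The result therefore doesn't yet justify a delay, because there is a substantial risk that the kit is restimulating the cells. Retest helper-group splenocytes, with and without peptide, in the kit alongside self-coated plates using blocker and medium known to be free of egg protein. If the no-peptide spots disappear while the peptide response remains, boost on the same schedule as the class I cohort. If they persist, ongoing activity becomes credible, and you should wait for it to subside.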